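A method believed to reach every cell may systematically miss those of a particular age. In developing mouse cortex, small tracer injections label neurons projecting to lower brain regions but skip the earliest-born group. If all unlabelled neurons are assigned to the other projection class, the order in which the classes arise can appear reversed. A gap in coverage thus becomes a claim about development.

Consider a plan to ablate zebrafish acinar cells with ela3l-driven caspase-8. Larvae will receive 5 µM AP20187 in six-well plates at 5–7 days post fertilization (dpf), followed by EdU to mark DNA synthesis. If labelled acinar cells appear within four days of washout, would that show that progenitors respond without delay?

This inference also works by exclusion: whatever is present afterwards is assumed to be newly made. The caspase, like the tracer, misses a cohort, here probably the youngest cells, which express it too late. About 6% of the tissue persists, and its expansion would pass for an immediate progenitor response while hiding the slower one.

Acinar tissue proliferates rapidly until about 7 dpf, even though ela3l is already strongly expressed. Treat at 7–9 dpf instead, and count reporter-positive nuclei at days 2–4 after washout. Expect virtually none, with recovery accelerating at days 6–8. It appears to come from ela3l-negative progenitors, although proof would require permanent lineage tracing.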